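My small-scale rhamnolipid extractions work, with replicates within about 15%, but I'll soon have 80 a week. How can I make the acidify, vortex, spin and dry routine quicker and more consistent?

I would keep your chemistry and run fixed batches of 20 plus controls, using a repeating dispenser, a multi-tube vortexer and parallel drying. Four batches cover the week, and most of the gain comes from no longer handling tubes individually.

- Start with 1 mL of cell-free supernatant in solvent-compatible 5 mL polypropylene tubes, labelled in advance. You can freeze supernatants until batch day, provided you mix them well after thawing.
- Titrate a spare sample of each medium to your working pH, about 3 for minimal medium, then dispense that volume of HCl into every tube. Avoid adding extra, since too much acid, like too little, can leave a layer at the interface that traps product. Spot-check a few with pH paper, including the oldest cultures, because buffering changes with growth.
- Add 1 mL of ethyl acetate with a positive-displacement repeater, since volatile solvent drips from ordinary pipettes. Cap promptly and vortex the whole rack for a timed two minutes.
- Spin for five minutes at about 3,000 to 4,000 g. Take a fixed volume of the top layer, such as 700 µL, since chasing the interface is a common source of scatter. Add the same volume of fresh solvent, repeat twice and pool.
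- Dry everything together in a solvent-rated centrifugal evaporator or under a nitrogen manifold at 35 to 40 °C. Leaving racks in the hood overnight is slower but takes almost no labour.
- Include a medium blank and an aliquot of one frozen, pooled supernatant in every batch, so you can spot drift.

Before switching, run six replicates each by the old and new routines, and assay the third extraction separately. If it holds under about 5% of the total, drop it. If a layer persists at the interface, try pH 2, 3, 4 and 5 in triplicate and keep whichever puts the most rhamnolipid in the solvent.

If your readout is HPLC or LC-MS, try skipping extraction altogether. Mix supernatant with an equal volume of acetonitrile, spin, filter and inject, after checking agreement with a few extracted samples. Keep the extraction for orcinol assays, where medium sugars interfere. If you measure by weight, use larger samples, because weighing a milligram or so may account for much of your 15%.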